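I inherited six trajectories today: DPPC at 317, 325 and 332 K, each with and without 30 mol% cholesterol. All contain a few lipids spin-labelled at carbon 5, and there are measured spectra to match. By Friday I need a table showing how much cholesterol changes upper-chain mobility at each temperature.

One mobility column won't do, because how far a segment moves and how long it takes are separate quantities. I also need separate rows for label and host. My starting expectation is that both become more ordered, but only the label slows much, perhaps twofold. Copying its trend would exaggerate the effect. Calculating times from order with a constant cone diffusion coefficient would manufacture a speed-up.

I'll build unit axes from cross products, using the two N–C bonds for labels and the two C–H bonds at sn-2 carbon 5 for DPPC. Then I'll average P2(u(0)·u(t)) over molecules and origins, giving twelve curves.

Each gets its own fit to (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². My columns will be S and wτ1 + (1 − w)τ2. Any curve without a plateau needs more sampling.

I must confirm that the coolest runs stayed fluid, since gels behave differently. Other groups' findings vary too, so I'll check host times against NMR relaxation. Our spectra can vouch only for the labels.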